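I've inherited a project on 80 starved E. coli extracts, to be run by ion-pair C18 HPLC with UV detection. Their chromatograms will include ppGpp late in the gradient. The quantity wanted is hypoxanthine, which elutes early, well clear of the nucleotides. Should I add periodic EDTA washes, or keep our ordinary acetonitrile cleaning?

A long series of crude samples makes me think of residues that survive cleaning and distort whatever binds to them. On these columns ppGpp can split after 30–50 injections, probably because accumulated divalent metals catch its phosphates. People quantifying it need routine washes with 50 mM EDTA at pH 8.0, and sometimes anion exchange as well.

That splitting may well happen during my series. To change my answer, though, it would have to affect the peak I'm reporting or spread into it. Hypoxanthine has no phosphate groups, and it will have left the column long before ppGpp emerges. However ugly that late peak becomes, its area enters none of my calculations.

I'll keep the ordinary acetonitrile cleaning, calibrate with hypoxanthine standards as usual, and run all 80 without adding EDTA washes for ppGpp's sake.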